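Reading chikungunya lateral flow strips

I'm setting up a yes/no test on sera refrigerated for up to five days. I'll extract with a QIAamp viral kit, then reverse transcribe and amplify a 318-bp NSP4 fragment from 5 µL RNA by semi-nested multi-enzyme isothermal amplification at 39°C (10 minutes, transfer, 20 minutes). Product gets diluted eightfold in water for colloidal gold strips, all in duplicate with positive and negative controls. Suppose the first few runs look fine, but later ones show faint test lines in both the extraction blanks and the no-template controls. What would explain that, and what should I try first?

The useful clues are that the lines appear only after several runs and that they affect both kinds of negative. The no-template controls never meet the serum or columns, so refrigeration, residual ethanol and extraction buffers can't explain them. Something shared downstream has changed.

Your transfer opens a tube after ten minutes of amplification, and the dilution opens it again when it holds very roughly a billion or more copies per microlitre. Lids and pipettes spread droplets, while gloves, racks and used strips carry stable DNA around. That product contains the primer and probe sites, so even a picolitre can seed another reaction. A water bottle shared between dilution and setup would be an especially direct route. This contamination builds with each run, matching your pattern.

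The labelled primer and probe can also form products carrying both labels, which the strip can't distinguish from real amplicon. Likewise, water provides no buffering or surfactant, and residual polymer and protein at eightfold dilution can encourage gold to stick. Both effects should have appeared from the start, however, unless a reagent has aged, a lot has changed or your reading time has drifted.

Amplicon carryover is therefore much the likeliest cause. First, run several no-template controls with fresh reagents and water, using clean pipettes in a space that has never held product, alongside a set prepared in the usual way and a water-only strip. Clean fresh controls with positive usual ones would support carryover. Lines in both sets would point towards oligo artefacts or contaminated stocks, and a line with water alone would implicate the strips or diluent. Clean with bleach, since ethanol won't destroy DNA, move all product opening away from setup, and consider holding the second mix in the lid to spin down without opening. Treat the affected runs as invalid and re-extract those sera once the blanks are clean.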